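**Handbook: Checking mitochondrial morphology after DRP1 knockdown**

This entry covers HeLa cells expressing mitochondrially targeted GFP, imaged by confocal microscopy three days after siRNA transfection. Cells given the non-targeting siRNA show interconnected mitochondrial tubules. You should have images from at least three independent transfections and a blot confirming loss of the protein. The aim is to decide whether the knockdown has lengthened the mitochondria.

1. **Look at the non-targeting controls.** A rising shape score is ambiguous when mitochondria begin as round dots, because budding during fission also makes them less circular. Our controls are tubular, so the standard interpretation holds without a separate size assay.

2. **Segment every image with the same settings.** Changing the threshold can join or split objects and create a false difference.

3. **Compare the masks with the originals.** Crowded mitochondria near the nucleus often merge, so apply one rule for excluding unresolved regions to both groups.

4. **Calculate form factor as perimeter²/(4π × area).** Longer, more branched objects have more outline for their area and therefore score higher.

5. **Average by cell and then by transfection.** Mitochondria sharing a cell are not independent replicates.

6. **Read an increase as elongation or greater connectivity.** Fragmenting this network would generally lower the value.

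7. **Report the change as morphology.** Still images show the resulting shape, whereas measuring how often mitochondria divide or fuse requires a time series.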